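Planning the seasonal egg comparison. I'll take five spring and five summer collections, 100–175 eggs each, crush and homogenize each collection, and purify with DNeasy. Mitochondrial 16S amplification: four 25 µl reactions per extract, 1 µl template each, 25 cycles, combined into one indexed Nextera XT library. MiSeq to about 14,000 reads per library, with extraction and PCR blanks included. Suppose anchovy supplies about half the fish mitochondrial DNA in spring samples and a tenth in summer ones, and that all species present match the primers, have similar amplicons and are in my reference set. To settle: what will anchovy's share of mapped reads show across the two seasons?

Mitochondrial barcoding was developed largely on tissue, and quantitative use relies on plentiful, amplifiable template that copies similarly across species. Eggs suit this well because they are rich in maternal mitochondria. Mitochondrial content does vary with species and developmental stage, which could separate read share from egg share. Here, however, the proportions are already stated as mitochondrial DNA, so that variation adds no further error.

Pooling the four PCRs could let an aberrant reaction skew a library. That requires very few starting molecules or a large chance difference in amplification. A microlitre of extract from over a hundred eggs should contain many thousands of targets, and pooling averages the remaining noise. Even one reaction returning 80% anchovy instead of 50% would move an equal pool only to about 58%.

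Species-specific amplification bias would persist through pooling, but matched primers, similar amplicons and 25 cycles should keep it modest. Acting in both seasons, it would be very unlikely to erase a fivefold contrast.

Anchovy should therefore make up roughly half the mapped reads in spring and a tenth in summer, or about 7,000 versus 1,400 if nearly all reads map. The seasonal drop should be clear, and it describes mitochondrial DNA share rather than egg counts.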